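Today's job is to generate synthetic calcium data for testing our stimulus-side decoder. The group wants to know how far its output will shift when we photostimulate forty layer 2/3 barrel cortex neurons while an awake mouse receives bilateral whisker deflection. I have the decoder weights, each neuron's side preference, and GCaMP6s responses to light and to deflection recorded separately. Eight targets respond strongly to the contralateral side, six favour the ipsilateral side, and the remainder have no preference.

The decoder reads differences between cells, so I need to put the suppression in the right ones. My eight well-driven targets get their full light response plus their whisker response, since such cells sum about linearly despite touch-evoked inhibition. The thirty-two untuned and ipsilateral targets get that sum minus roughly 0.1 ΔF/F. Then I'll apply the weights.

Adding everywhere, or discounting everywhere, would understate the gap between these groups by about 0.1. That amount is provisional, so I'll request real combined trials and measure each group's shortfall before trusting the predicted shift.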